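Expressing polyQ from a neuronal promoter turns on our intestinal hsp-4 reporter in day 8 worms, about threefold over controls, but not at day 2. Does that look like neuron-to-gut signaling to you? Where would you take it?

It could be, but so far you've shown an age-dependent gut response to a neuronal transgene. I'd first exclude polyQ expression in the gut itself, since neuronal constructs can leak there, especially with the unc-54 3' UTR. Which promoter is it? A rab-3 transgene can look neuronal in young adults and turn on in the intestine from about day 5, which would fit your timing, though onset varies by construct. Autofluorescence and general sickness are the other main contenders.

1. Check that the induction is real. Image day 8 polyQ worms without the reporter, and measure endogenous hsp-4 and spliced xbp-1 by qPCR. Compare with a short-repeat control and a second independent line at days 2, 5 and 8, using about 20 worms per group in three repeats.
2. Look for tagged polyQ in the intestine by confocal at those same ages, especially posteriorly, beside nontransgenic worms of matching age. Even if you see none, knock it down there with intestine-specific RNAi against its tag, provided that doesn't also target your reporter. If induction disappears while neuronal polyQ remains, the gut protein is responsible.
3. Measure pumping and defecation, and repeat on killed bacteria, because impaired neurons can encourage gut colonization.
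4. If it holds up, cross in unc-13 for small vesicle release and unc-31 for dense core vesicle release. Compare fold induction within each background, since both affect feeding and aging. Neuronal tetanus toxin is a useful independent test.
5. Remove xbp-1 separately in neurons and intestine to see where it's needed.

I'd be convinced if induction survived gut polyQ knockdown, and blocking neuronal release abolished it while the gut still responded to tunicamycin.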